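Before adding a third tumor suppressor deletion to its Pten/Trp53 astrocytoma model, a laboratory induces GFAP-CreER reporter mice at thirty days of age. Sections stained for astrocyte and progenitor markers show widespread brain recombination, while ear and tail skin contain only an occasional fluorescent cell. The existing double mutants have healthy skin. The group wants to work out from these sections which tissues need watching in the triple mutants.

Stain for CD31, locate skin vessels, and measure the reporter-positive fraction of endothelium, f, which neural markers cannot supply.

With M endothelial cells, roughly fM recombine. If each independently forms a tumor with probability p, penetrance is approximately 1 − exp(−fMp). Because M is huge, a small f can suffice. Because p depends on genotype, healthy double mutants cannot show that f is zero. Thus Pten/Trp53 loss can spare vessels while additional Ptpn12 loss makes angiosarcoma almost certain. Only one line is known to support this, so measure yours.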